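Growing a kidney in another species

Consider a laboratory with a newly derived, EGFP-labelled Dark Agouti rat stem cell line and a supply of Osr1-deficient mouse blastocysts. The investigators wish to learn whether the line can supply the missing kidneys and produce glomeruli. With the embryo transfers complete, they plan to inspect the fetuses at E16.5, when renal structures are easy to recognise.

A count at E16.5 could wrongly condemn a capable line. Kidney formation demands approximately 30–40% rat cells in the tail, yet embryos so heavily colonised apparently die by about E14.5, leaving only the failures to be counted.

The investigators should therefore dissect at E13.5, genotype the hosts and quantify tail EGFP by flow cytometry. Kidney number is then plotted against chimerism, which also checks this provisional threshold. Absence below it is uninformative. Glomerular differentiation is assessed by WT1 staining after five to seven days on filters in DMEM supplemented with 10% serum.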